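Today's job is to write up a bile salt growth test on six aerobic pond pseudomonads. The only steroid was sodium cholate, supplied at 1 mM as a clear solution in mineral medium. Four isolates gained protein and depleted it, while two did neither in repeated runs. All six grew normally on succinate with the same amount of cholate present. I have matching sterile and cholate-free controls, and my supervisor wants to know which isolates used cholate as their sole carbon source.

I will score these cultures as they stand, with four positive and two showing no detectable growth on cholate under these conditions.

I would hesitate over negatives from actinobacteria on cholesterol or testosterone. Those can depend on delivery, so each pair needs testing without carrier, with methyl-β-cyclodextrin and with tyloxapol. Ranking such poorly soluble steroids by solubility does not predict the outcome. My only substrate, however, is a freely soluble bile salt, already dissolved, for which I know of no reported carrier requirement. Normal growth on succinate in its presence also gives me no reason to suspect toxicity. A carrier series is not warranted.

For each isolate, I will subtract protein in the cholate-free control from protein with cholate alone. Removal is 1 − (cholate in culture ÷ cholate in sterile control). Sole-carbon use requires both net growth and removal in the flasks without succinate. I will state the medium, concentration and incubation time, and make no claim about whether the two negative isolates transform cholate while eating something else.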